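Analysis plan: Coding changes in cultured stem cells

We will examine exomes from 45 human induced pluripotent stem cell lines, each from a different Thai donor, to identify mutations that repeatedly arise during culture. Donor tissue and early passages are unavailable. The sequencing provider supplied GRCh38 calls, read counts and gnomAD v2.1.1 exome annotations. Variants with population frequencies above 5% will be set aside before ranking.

Annotation. We will replace the supplied frequencies, because an outdated release can omit widespread donor alleles and make them appear to arise repeatedly in culture. Normalized calls will receive current, ancestry-matched values, with missing entries coded separately from zero. Exceeding 5% in any of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Thai panel will trigger exclusion.

Release effect. We will allow for tens of percent more exclusions. Because this expectation derives from limited tumor data, we will apply both exome releases to one call set and report 100 × (new removed − old removed) / old removed. The gain will be stratified by variant type and by former status, either missing or below threshold.

Review. Excluded variants will be examined for quality flags, low allele numbers and possible loss of real mutations. Recurrent survivors will be queried in an additional regional panel. Those with allele fractions of 40–60% in most carrier lines will be labeled possibly inherited, although clonal acquired mutations also occupy that range. Origin cannot be confirmed without donor DNA.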